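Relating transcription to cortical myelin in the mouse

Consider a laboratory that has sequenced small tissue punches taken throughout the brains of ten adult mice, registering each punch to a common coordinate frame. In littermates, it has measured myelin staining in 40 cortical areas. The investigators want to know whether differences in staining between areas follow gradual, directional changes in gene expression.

The samples used to define a gradient need not be limited to the region being explained. It seems natural to set aside thalamic, hindbrain, and cerebellar punches because their profiles are so unlike cortex. Doing so leaves only modest differences from which to estimate direction. Partial least squares (PLS) seeks expression patterns that covary with position, so it can use differences between structures to locate axes that continue through cortex. The rule is to train on the entire brain and restrict to cortex when mapping the scores.

1. Correct for animal using all its punches together. Separate normalization of each structure destroys the informative contrasts.
2. Assemble centered expression as X and standardized (|x|, y, z) as Y, measuring x from the midline.
3. Select the number of components by repeated tenfold cross-validation of coordinate prediction in 70% of punches. Evaluate on the other 30%, and on withheld animals.
4. Refit with every punch. Calculate T = XR, with R the PLS rotation matrix, and plot the scores. Adult humans show roughly rostral-caudal, dorsal-ventral, and medial-lateral gradients, but the third should not be assumed in mice.
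5. Extract the cortical scores. Spread them over the surface by distance weighting, with smoothing chosen to predict withheld scores, and average within the 40 stained areas.
6. Regress staining on all retained scores together. Compare with a regression on coordinates and with a null that preserves spatial smoothness, such as a spin test where a spherical surface is available.
7. Refit on genes shared with an independent adult dataset, apply the model there, and correlate regional scores.

The advantage over cortical training is supported by only one human atlas, so it must be checked in mice. Run cortex-only PLS as a control and bootstrap the difference in R². Subsampling the full set to the cortical sample count helps show whether any gain simply reflects more punches. Do not assume the benefit extends to PCA, or that adult gradients apply to embryos.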